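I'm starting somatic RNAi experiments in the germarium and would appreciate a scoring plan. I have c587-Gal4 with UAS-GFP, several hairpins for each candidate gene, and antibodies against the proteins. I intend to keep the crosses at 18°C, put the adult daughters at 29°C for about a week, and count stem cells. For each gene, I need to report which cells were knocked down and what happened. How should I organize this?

Most people list the green cells as the knocked-down cells, which can leave out neighbors that lose protein without ever looking fluorescent. Silencing may need very little Gal4, or may have begun in precursors. For strong hairpins under c587, put cap cells on your list alongside escort and early follicle cells, even with your adult-only shift.

Build a table with one row per cell type, and fill it from antibody staining of flies treated exactly like those you count. Recognize cap and escort cells by PZ1444 and anatomy. In each row, enter mean knockdown signal divided by mean control signal, both corrected for background. Germline signal, where present, is a suitable staining standard, but cap cell signal is not.

Make a separate table for each hairpin, and include a sample taken before warming. Only a few proteins support the cap cell prediction, and inefficient hairpins or slow turnover could spare them.

Report each phenotype against all the depleted rows. Narrow it further only through another driver or targeted rescue that you have also stained.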